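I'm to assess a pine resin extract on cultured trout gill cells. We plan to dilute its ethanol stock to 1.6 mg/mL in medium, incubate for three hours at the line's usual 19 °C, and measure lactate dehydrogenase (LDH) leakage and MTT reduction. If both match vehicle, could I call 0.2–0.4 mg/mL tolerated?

The cool incubation might raise eyebrows, but it is normal for these cells.

My real difficulty is judging a water-repellent substance from one heavy dose, because adding more can leave less available. Gel films overloaded with poorly soluble drug can release a smaller total amount, probably because it precipitates inside. My medium might similarly deliver little resin at 1.6 mg/mL, and I would then approve lower doses that hurt.

So I couldn't claim tolerance. With intestinal cells, an ethanolic extract's LDH curve can be bell-shaped, showing damage at a quarter to an eighth of a precipitating dose despite healthy early MTT. For gill cells this remains a suspicion. I'll test seven twofold doses from 0.025 to 1.6 mg/mL at fixed ethanol, against vehicle and full lysis, and see how much absorbance centrifugation removes from cell-free mixtures. I'll approve only doses below the first giving over 10% release.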